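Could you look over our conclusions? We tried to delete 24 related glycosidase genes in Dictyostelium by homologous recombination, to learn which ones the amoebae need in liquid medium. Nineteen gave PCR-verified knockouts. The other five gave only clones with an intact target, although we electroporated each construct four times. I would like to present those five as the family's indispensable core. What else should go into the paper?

Present those five as "Undetermined (no knockouts recovered)". A poor construct or stubborn locus fails at every electroporation, so four attempts mainly guard against bad luck.

Estimate how often your protocol fails on genes known to be dispensable, and call that rate f. If it were one in six, you would expect four failures among 24 genes with none essential. Assuming essential genes always fail and make up a fraction p of the family, a failed gene is essential with probability p/[p + (1 − p)f]. Related enzymes often cover for each other, and at p = 0.05 that probability is only about a quarter. These inputs are illustrative, so use your own records.

Next, search for verified knockouts, keeping predictions and knockdowns separate. Inactivate the remaining genes conditionally, confirm the loss, and compare growth with uninduced controls, ideally in independent clones. Write "Essential" only if proliferation stops. If it continues, write "Dispensable in liquid medium" and give the growth rate. Leave untested genes out of your essential count.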